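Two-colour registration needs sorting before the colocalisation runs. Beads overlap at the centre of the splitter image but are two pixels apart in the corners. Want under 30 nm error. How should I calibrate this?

Fit a field-wide transform from bead positions, since an error that grows towards the corners means magnification, rotation or distortion differences that a simple shift can't fix.

Immobilise sparse 100 nm TetraSpeck beads on a coverslip in imaging buffer, and use your experimental optics and camera crop. Step the stage through 20 to 30 positions to collect several hundred pairs, covering the corners well. Aim for roughly 10,000 photons per bead per channel without saturating, fit 2D Gaussians, and reject aggregates.

Match pairs within about three pixels and fit an affine transform. If the residual vectors still show a pattern, move to a second- or third-order polynomial, or a local weighted mean for irregular distortion. MATLAB's fitgeotrans handles all three. Apply the transform to spot coordinates, because warping images interpolates your data.

Judge the result on beads left out of the fit, checking the corners separately. An RMS error of 10 to 20 nm is realistic. If it stays above 30 nm, check that both channels focus in the same plane.

Record beads after warm-up and again at the end of each session, without touching the splitter in between. Your colocalisation cutoff must also allow for each dye's localisation error, which a doubly labelled DNA control will capture.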